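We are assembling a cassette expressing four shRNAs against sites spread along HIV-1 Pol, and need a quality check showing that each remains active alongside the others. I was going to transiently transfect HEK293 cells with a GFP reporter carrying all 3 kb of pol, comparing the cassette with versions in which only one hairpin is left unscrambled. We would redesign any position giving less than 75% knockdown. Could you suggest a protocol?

Give each hairpin its own short reporter. In transient HEK293 transfections, most anti-Pol hairpins show less knockdown on a full-length insert than on a fragment of around 500 bp. The loss averages about 15 percentage points, so you could end up redesigning positions that work well. Separate reporters also let you examine each hairpin in the intact cassette, whereas the full-length reporter responds to all four at once.

1. Choose four pol fragments of 425–650 bp, each containing exactly one of the target sites. Shift the boundaries as needed to exclude the other three.
2. Insert each fragment immediately downstream of the GFP stop codon in a separate plasmid.
3. Transfect each reporter with the complete cassette, the matching single-hairpin plasmid, a non-targeting control or empty vector. Use equal molar amounts of the hairpin plasmids, keep total DNA constant, and add an untargeted red reporter throughout. Do three independent transfections.
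4. Measure both colours by flow cytometry after 48 hours. Percentage knockdown is 100 × [1 − (sample green/red) ÷ (empty-vector green/red)], using the control for that same reporter. This calculation would not have cancelled the penalty on your 3 kb construct.
5. Look for more than 75% knockdown with red fluorescence close to the control's. Then compare the cassette with the single hairpin on each fragment. If both are weak, suspect the hairpin itself, since a short target does not make every hairpin good. If only the cassette is weak, by more than the variation between transfections, investigate that position.
6. Confirm activity on the native transcript, because fragment assays occasionally mislead about a particular hairpin. Your scrambled versions will be useful here for telling the four contributions apart.

Keep every position that passes on its own fragment and on the native transcript, and spend the redesign effort on the others.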